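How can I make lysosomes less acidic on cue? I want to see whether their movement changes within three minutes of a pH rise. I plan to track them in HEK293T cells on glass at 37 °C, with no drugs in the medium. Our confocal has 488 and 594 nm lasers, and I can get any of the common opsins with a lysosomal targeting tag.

Whichever you pick will be sharing a membrane with a working pump, and that makes its effect hard to read from a list of the ions it conducts. A proton pump builds up a voltage that opposes further pumping. A channel that lets positive charge escape may ease that voltage, so that the pump gains more than the leak takes away.

Your drug-free cells have active V-ATPase, and the tempting leak is ChR2. In HEK293T cells it actually acidifies lysosomes, possibly for this reason, though the mechanism is unproven. You would be crediting a change in movement to a pH rise when the pH had fallen.

Although ChR2 conducts protons, it alkalinises these lysosomes only once the pump is blocked. For a rise without inhibitors, use the chloride pump NpHR3.0. Coexpress the mCherry-tagged lysosomal version with lysosomal pHluorin, stimulate at 594 nm and image with dim 488 nm light. Choose the lowest power that gives a clear response while cells with only the tag and reporter stay flat. Look for steady brightening over one to three minutes before you analyse any tracks.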